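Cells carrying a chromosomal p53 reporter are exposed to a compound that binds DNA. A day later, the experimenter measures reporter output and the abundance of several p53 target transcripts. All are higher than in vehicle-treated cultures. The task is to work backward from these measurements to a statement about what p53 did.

The usual argument treats the transcripts as confirming the reporter, but both can share another cause. Write either signal, per cell, as

treated = baseline + P + C,

where P is the increase requiring p53 and C is the remainder. Nucleosome-destabilizing intercalators, doxorubicin among them, can make C positive for integrated reporters, and at least one does so for native targets. Each extra readout thus supplies another sum without isolating P.

To set P to zero, treat matched p53-knockout cells across closely spaced doses. Then

treated knockout − vehicle knockout = C in the knockout.

Abolished induction supports dependence. A positive difference reveals an independent component, although C need not be equal across genotypes. Baselines also differ, so report ratios alongside differences and confirm that readings exceed background.

Validate the comparison with bleomycin, which breaks DNA but spares nucleosomes and should activate only the wild-type reporter. Aclarubicin should activate both. Attributing C to chromatin damage requires direct evidence, such as histone loss.

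Evidence for C is limited and varies between laboratories, so measure it in your own system.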